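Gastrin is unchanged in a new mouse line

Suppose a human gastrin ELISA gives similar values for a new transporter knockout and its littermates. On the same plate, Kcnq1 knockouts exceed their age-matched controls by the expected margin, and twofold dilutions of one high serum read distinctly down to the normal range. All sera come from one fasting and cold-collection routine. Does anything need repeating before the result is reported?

The Kcnq1 wells answer this question. A flat result is suspect when a kit's only credential is previous use in mice, since one human ELISA reportedly misses known elevations in mouse gastrin. This plate detects such an elevation in identically collected serum and resolves twofold changes, so the result counts against a doubling or more in the new line. No repeat or replacement assay is needed. Keep the kit, run the usual statistics and report that no rise in fasting gastrin was detected.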